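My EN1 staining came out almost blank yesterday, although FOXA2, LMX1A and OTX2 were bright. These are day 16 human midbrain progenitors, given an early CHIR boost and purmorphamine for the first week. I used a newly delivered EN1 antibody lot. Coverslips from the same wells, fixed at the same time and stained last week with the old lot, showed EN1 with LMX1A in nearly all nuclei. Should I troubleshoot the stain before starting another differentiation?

Start with the stain. Brief purmorphamine exposure deserves suspicion when cells really lack EN1 despite widespread FOXA2, and extending it can then help. However, your matching coverslips show that these cultures did acquire EN1, so their Hedgehog schedule was sufficient.

Stain spare coverslips with the old and new lots side by side, including a control without primary antibody and using identical imaging settings. If only the new lot fails, titrate or replace it. If both fail, check the secondary antibody, permeabilization and sample storage. Leave the differentiation unchanged.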